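A blot from vascular muscle cells can fade under a kinase inhibitor while the cells' maximal calcium response stays intact. The blot sums the enzyme's work throughout the cell, whereas the response probably needs only a small, saturated pool of it.

Similarly, a filter can remove most of the virus from an oyster extract, yet the filtrate kills injected oysters about as readily as before. The remaining dose is probably still enough for maximal mortality. Both outcomes level off long before the quantity behind them does.

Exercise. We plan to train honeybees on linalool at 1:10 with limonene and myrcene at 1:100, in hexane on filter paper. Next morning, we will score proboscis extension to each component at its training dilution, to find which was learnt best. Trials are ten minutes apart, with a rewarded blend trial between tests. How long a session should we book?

Solution. The timetable assumes that one strong presentation, scored yes or no, can grade a memory. But once a response is triggered, surplus strength goes unrecorded. Memory corresponds to kinase activity or viral dose, and extension to the calcium response or death. Expect all three components to match the blend, probably because even weak memories suffice at these concentrations. A three-test session would wrongly suggest equal learning.

To expose unequal learning, also test every component tenfold below the weakest training concentration. Present all three at 1:1000, then 1:100, then 1:10, randomising order within each level, and expect the differences at 1:1000. Confirm beforehand that separate bees can learn and discriminate each odorant at that dilution. Nine tests and eight intervening rewards make seventeen trials, so book about three hours.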